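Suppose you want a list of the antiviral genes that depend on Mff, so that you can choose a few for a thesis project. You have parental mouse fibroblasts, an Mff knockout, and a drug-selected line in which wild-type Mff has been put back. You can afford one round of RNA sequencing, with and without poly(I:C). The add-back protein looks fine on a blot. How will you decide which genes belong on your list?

Most people would sequence all three lines and keep the genes that fall in the knockout and recover in the add-back. That filter could discard IFN-β and many genes downstream of it. When wild-type Mff is expressed stably, it can become heavily phosphorylated on serine 146, an AMPK target. In that state it divides mitochondria but supports MAVS poorly, so neither your expression blot nor a microscope would warn you.

Before you spend the money, measure phosphorylated over total Mff in the add-back and the parental cells. The evidence for this effect is slim, which makes your own measurement valuable.

Then prepare the sequencing samples by transient transfection. Give the knockout wild-type Mff, give the controls equal empty vector, skip selection, and stimulate the next day. Harvest at about eight hours, along with unstimulated wells. Submit the RNA once phosphorylation looks close to parental and qPCR shows IFN-β above the vector-only knockout.

A stable S146A line also restores induction, but it largely ignores AMPK, so it cannot stand in for normal metabolic regulation of your genes.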